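Glance at cells bearing several macrophage markers in virus-infected mouse skin, and you might call them all macrophages. Many, however, also carry the neutrophil marker Ly6G and probably have a different ancestry. Macrophages end up with the credit for their work.

The mouse placenta sets a similar trap. A genetic tag for blood vessel lining also lights up tissue bordering the mother's blood, probably because both use the same gene. In each place, a trusted badge has unexpected wearers.

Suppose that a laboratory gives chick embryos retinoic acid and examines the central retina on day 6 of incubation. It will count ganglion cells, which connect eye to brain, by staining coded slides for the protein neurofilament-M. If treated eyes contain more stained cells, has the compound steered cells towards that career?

Again a single badge settles identity, so all its wearers will be counted together. Here the counterparts of those skin and placental cells are the precursors of every other retinal neuron, which briefly display both neurofilament-M and another traditional marker, RA4. Some also share the ganglion cells' migrating shape and destination. The increase could simply mean more young neurons.

To count ganglion cells through about day 6, look for nuclei that contain the protein Islet1 but lack a second, Prox1. One impostor remains, the early cholinergic amacrine cell. On day 6, or whenever treatment hurries development, discard cells containing its enzyme, choline acetyltransferase, or cross-check with Brn3a, a ganglion cell protein that it lacks.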